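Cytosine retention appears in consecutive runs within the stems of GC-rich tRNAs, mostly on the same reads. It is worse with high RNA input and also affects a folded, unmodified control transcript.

This is almost certainly incomplete conversion caused by RNA structure. Bisulfite reacts poorly with paired cytosines, so a stem that stays closed leaves a run of Cs on one read. Retention in the unmodified control shows that methylation is not needed to produce it.

I would make the first two changes together, and add the others if necessary.

1. Reduce the input. Try 100 to 200 ng per reaction, or about a fifth of the current amount, because concentrated RNA reanneals more readily. Split larger samples and pool them after conversion.

2. Denature repeatedly during conversion. Start with three cycles of 70 °C for 5 minutes and 60 °C for 45 minutes. If the stems persist, try denaturing at 85 to 90 °C for about a minute per cycle, bearing in mind that more heat costs intact RNA.

3. Remove salt and magnesium, which stabilise folding. Clean up the RNA, elute in water, and heat and snap-cool it just before adding bisulfite. Formamide can help with stubborn stems, but needs titrating.

4. Use freshly prepared reagent. Weak bisulfite makes protected sites worse, and deserves more suspicion if an unstructured control also converts poorly.

The quickest pilot is high versus low input, each with the current and cycled programmes, with the folded control in every tube. Read it out by amplicon sequencing, and choose the mildest condition that gives about 99% conversion in the control's stems while preserving yield and a known site, such as C38 of tRNA-Asp in mammals. A linear spike-in would overstate how well this is working.

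For the existing data, discard reads with three or more retained Cs outside known sites, and report the fraction lost for each tRNA. Exempting known sites matters, because real m5C can be consecutive at 48 to 50. If a candidate remains ambiguous, compare it with an unmodified transcript of the same tRNA or a methyltransferase knockout, or check the purified tRNA by LC-MS.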